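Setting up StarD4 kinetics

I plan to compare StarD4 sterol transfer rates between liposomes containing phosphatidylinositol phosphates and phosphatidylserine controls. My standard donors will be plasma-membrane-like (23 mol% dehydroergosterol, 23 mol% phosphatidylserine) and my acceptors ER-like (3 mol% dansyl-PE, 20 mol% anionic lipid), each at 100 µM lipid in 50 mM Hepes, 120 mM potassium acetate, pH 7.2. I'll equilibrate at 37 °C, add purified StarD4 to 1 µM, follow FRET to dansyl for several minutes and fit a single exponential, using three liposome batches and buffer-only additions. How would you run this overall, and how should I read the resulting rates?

Let's ask what our comparisons cancel. Buffer additions cover spontaneous transfer and bleaching, but not protein-induced fusion. However, StarD4 is a soluble carrier with a single sterol pocket, and both membranes are anionic, with no divalent cations added. Fusion would have to be extensive to rival transport, which is unlikely here.

Next, phosphoinositides carry more charge than phosphatidylserine, so swapping equal mole fractions changes both headgroup and electrostatics. That leaves a rate difference valid, but we need a charge-matched control before calling it headgroup recognition. Differences in dansyl brightness should mainly alter amplitude and drop out of the rate constant.

So we can run this as planned, substituting a few mol% phosphoinositide into one membrane at a time and keeping vesicle size and protein preparation constant. We record a baseline, mix quickly, subtract the buffer trace and fit through the plateau. If the rise approaches our mixing time, we lower StarD4 for both sample and control. We read each constant as the rate of StarD4-mediated sterol equilibration, including forward and return transfer, and report its ratio to the matched control. Converting to molecules per StarD4 per minute needs the initial slope and standards with known dehydroergosterol in the acceptors.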